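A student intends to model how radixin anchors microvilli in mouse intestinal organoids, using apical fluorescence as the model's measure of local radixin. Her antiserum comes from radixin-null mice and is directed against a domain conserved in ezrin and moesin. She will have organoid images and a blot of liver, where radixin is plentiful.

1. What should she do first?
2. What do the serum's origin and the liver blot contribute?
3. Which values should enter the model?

1. She should stain wild-type and radixin-null organoids identically, blotting to confirm unchanged ezrin and moesin. Whatever persists is not radixin.

2. Neither identifies the organoid signal. Knockout-raised serum can bind a paralog its host makes, as GGA immunoblots show, though this family and fixed samples need checking. She should blot organoids beside liver for all three proteins, with purified standards, because a plentiful paralog could swamp scarce radixin.

3. She should enter apical intensities only if that staining disappears in null organoids that keep both paralogs.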